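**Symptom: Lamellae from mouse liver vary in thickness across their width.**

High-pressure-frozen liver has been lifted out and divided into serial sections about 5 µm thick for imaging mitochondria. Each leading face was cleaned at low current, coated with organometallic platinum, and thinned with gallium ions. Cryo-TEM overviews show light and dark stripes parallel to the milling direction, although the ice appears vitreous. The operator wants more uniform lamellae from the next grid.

**Likely cause:** The stripes are curtains, which can start at gaps in the front platinum layer. A newly cut section has an exposed top, even when its parent block was coated. The polishing beam enters there and probably turns surface irregularities into grooves that the coating inherits. Reducing the current is insufficient, and coating a rough face head-on still leaves gaps.

**Remedy:** The decisive change is to protect the top before polishing. Use these starting values.

1. Secure every section to the grid.
2. **Cap the tops** with organometallic platinum for about 20 seconds, holding the grid perpendicular to the gas injector.
3. Bring the grid perpendicular to the ion beam. Polish each leading face through the cap with a cleaning cross-section at 30 kV and 1 nA, with the depth set to about 4 µm.
4. Examine the faces. If you see grooves, check the cap before reducing the current.
5. Go back to the milling angle of about 10° and coat the faces for about 60 seconds.
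6. Mill to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA, and 500 nm at 0.1 nA.
7. Finish at 50 pA to 150–200 nm, overtilting by 0.4–0.8° so that the rear thins evenly.

**Verification:** Tune the deposition times on a spare section until the cap outlasts polishing and a thin front layer outlasts thinning. Cryo-TEM should show a platinum band without voids. Stripes that begin at gaps indicate faulty face preparation or coating.

**Scope:** Support is qualitative and comes from plant roots on one instrument. Other labs have had mixed results, so confirm the benefit on your liver before committing a full grid. Both the top and the face must be accessible. The remedy is untested for plasma beams and conventional on-grid milling, and it cannot repair poor vitrification.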